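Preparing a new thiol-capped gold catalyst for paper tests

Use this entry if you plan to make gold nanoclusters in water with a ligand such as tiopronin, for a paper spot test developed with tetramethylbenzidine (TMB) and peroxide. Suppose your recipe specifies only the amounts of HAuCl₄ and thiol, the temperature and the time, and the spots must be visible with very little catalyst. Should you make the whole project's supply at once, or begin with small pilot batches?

Begin with pilots that differ in synthesis pH, and allow a day or two.

1. Prepare one unadjusted mixture, one at an intermediate pH and one at pH 10, adding NaOH before any heating. The pH affects thiol ionisation and gold speciation. With glutathione as ligand, growth at pH 10 instead of about 2 raises TMB activity roughly thirtyfold, though the cause is unsettled. Another thiol may not benefit, but scaling up blindly risks a large stock of weak catalyst.
2. Heat and wash the pilots alike, so that only one variable differs.
3. Match them by measured gold concentration, because unequal recovery would distort the comparison.
4. Measure initial rates in solution at 652 nm. Mass and ligand content are no substitute, as they can be similar in batches of very different activity.
5. Use one acidic assay condition throughout, such as pH 3 with 1 M H₂O₂, because readout pH has its own effect.
6. Scale up an adjusted pilot if it runs several times faster. If neither does, scale up the original recipe.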